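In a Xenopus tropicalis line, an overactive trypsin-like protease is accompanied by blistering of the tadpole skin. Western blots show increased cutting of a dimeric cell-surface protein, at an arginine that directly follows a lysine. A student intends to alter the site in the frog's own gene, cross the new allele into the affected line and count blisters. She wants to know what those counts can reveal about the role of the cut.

As a rough model, write the excess blistering in edited, affected tadpoles as B = A(1 − S) + U + L. Here A is damage from excess cutting of this substrate, U is damage from the protease's other actions, and L is damage from the edit itself. S is the share of excess cleavage prevented. Using cleaved-to-intact ratios from one tissue blot, it equals (affected − edited affected) / (affected − healthy).

Unedited affected animals show A + U, so the visible improvement is AS − L. Once S is high, another substitution can gain at most A(1 − S), while L can grow as large as the damage from losing the protein. Replacing both basic residues can thus erase a real rescue.

She should therefore convert only the mapped arginine to glutamine, leaving the lysine unless much cleavage persists. Normal levels, localization and dimers do not show that L is small. She must compare otherwise normal homozygotes with wild types and with substrate and protease knockouts, scoring survival, skin histology and dye entry. An allele that copies substrate loss is unusable, while one that copies protease loss suggests that some cutting is necessary. This default is little tested across proteins, so she should count blisters before any defects of the allele emerge.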